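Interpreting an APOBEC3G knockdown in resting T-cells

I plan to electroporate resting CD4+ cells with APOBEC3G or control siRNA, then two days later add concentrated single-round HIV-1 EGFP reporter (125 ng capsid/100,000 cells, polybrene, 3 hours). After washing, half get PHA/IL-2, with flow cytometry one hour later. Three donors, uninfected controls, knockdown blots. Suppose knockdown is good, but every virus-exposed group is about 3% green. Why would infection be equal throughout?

I first add up the time: three hours with virus plus one after washing puts the measurement about four hours after exposure. To make its own EGFP, a cell must support reverse transcription, nuclear import, integration, transcription and fluorophore maturation. That takes roughly a day or more in activated T-cells, and resting cells are much slower. One hour of PHA/IL-2 cannot bridge that gap.

So what is green? Producer cells expressing the reporter make EGFP, which can be carried in virions and vesicles. Concentration enriches this material, and a heavy dose with polybrene promotes binding and uptake that survive washing. That could plausibly make 3% of cells dimly positive, regardless of knockdown or stimulation. Autofluorescence after electroporation is another candidate, but I would dismiss it if the matched uninfected controls are negative.

Could APOBEC3G simply be irrelevant, with another barrier such as SAMHD1 dominating? Possibly, but I would see equal signals this early either way.

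I read the 3% as most likely carried-over EGFP, or pseudotransduction, so it does not show equal infection. I would repeat with flow cytometry at about 48–72 hours, adding a later point for resting cells and confirming that knockdown persists. I would include a reverse transcriptase inhibitor such as efavirenz, plus preactivated cells as a positive control. The four-hour signal should survive the inhibitor, whereas true infection should rise with time and be blocked. Only that inhibitor-sensitive signal can test the knockdown's effect.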